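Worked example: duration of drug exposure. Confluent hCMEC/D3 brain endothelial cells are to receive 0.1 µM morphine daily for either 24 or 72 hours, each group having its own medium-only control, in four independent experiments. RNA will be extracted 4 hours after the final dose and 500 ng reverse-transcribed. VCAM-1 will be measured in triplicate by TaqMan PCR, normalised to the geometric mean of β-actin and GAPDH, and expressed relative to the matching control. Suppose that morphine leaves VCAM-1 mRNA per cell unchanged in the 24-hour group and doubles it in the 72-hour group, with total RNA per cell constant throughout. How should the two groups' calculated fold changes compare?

I'll start with what the calculation measures: VCAM-1 relative to the two reference transcripts, divided by the same ratio in the matching control. With total RNA per cell constant, 500 ng represents the same number of cells in every sample, so a doubling per cell becomes a doubling per reaction.

My main question is whether morphine could move the references. β-actin responds to cytoskeletal remodelling and GAPDH to metabolic stress, and constant total RNA doesn't guarantee that either stays fixed, since most of that RNA is ribosomal. To erase the doubling, though, their geometric mean would itself have to double, which means both rising twofold or one rising fourfold. I see no reason to expect that from 0.1 µM morphine, a low, clinically relevant concentration far below cytotoxic levels. A drift of roughly 10 to 20 percent would only shift the result to somewhere around 1.7 to 2.5. Because RNA input is fixed, I could also spot a large change in the raw reference Ct values.

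I also wonder about culture age. Two extra days at confluence, with additional handling, could alter baseline VCAM-1 or the references. But each group has its own control, so provided those controls are fed and harvested on the same schedule, the shared effects divide out. Both groups are also collected four hours after the final dose, so neither catches a different phase of an acute response.

I therefore expect a fold change of about 1 in the 24-hour group and about 2 in the 72-hour group, corresponding to ΔΔCt values near 0 and −1 at good amplification efficiency. The 72-hour value should be about twice the 24-hour value, faithfully reflecting the supposed change per cell.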